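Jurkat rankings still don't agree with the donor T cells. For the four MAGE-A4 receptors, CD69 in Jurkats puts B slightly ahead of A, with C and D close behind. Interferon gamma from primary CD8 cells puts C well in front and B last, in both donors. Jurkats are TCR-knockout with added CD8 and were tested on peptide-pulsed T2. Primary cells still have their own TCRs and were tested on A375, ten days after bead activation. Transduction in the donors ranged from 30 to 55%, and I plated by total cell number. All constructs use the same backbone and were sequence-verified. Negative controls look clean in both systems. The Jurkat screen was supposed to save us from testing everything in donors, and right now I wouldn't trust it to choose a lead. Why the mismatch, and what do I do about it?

My best bet is that the assays measure different things. Pulsed T2 cells can saturate CD69, so your near-tie in Jurkats may be no ranking at all, while A375 demands recognition of scarce, naturally processed antigen. The causes I'd consider, in order, are:

1. Antigen density differs. Run the Jurkats against A375, and titrate peptide on T2 from 1 µM to 1 pM in both systems, comparing EC50s. If you read Jurkat CD69 overnight, add a 4-hour plate, since weaker receptors can catch up as CD69 plateaus. That could explain the near-tie, though probably not B falling to last in donors.
2. The receptors compete differently with endogenous TCRs. B may express well only in knockout cells, while C pairs efficiently anywhere. Compare multimer staining against your transduction marker in donor cells. If B is poor, use murine constant regions with an extra disulfide, or knock out TRAC and TRBC.
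3. Effector numbers were unequal. Your transduction range gives nearly a twofold difference, so check whether C was highest and B lowest. Equalise with untransduced cells, or measure intracellular interferon gamma within the transduced gate.

Start with Jurkats on A375. If C pulls ahead, the target explains it and you can screen that way from now on. If B still leads, look at pairing and effector numbers.

For now, C is your provisional lead, since it won in both donors against tumour cells. Confirm it with killing assays and MAGE-A4-knockout A375 to exclude cross-reactivity. If the rankings still disagree, use Jurkats to discard inactive receptors and rank the shortlist in donors.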